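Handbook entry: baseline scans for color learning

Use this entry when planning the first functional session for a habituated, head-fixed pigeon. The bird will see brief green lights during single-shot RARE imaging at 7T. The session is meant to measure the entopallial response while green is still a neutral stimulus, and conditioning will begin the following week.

Sips during each light are an option when pigeons doze and a light-plus-water response will do. This baseline requires a neutral light, which pairing with water would turn into a reward cue.

1. Leave home-cage water available, since thirst serves no purpose here.
2. Present the lights alone, so that conditioning doesn't start early.
3. Film the eyes, so that closed-eye trials can be excluded.
4. Locate the responsive entopallium in one run and measure it in the others, to avoid selection bias. Use that value as the baseline.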